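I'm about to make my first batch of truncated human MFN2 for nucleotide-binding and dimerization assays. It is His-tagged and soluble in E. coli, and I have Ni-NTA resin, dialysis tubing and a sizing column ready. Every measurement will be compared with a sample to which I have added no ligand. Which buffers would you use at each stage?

A ligand-free control is only meaningful if the protein starts empty, and MFN2 from ordinary buffers (400 mM salt, 5 mM Mg²⁺) is mostly dimer carrying host nucleotide. To let that nucleotide escape, leave magnesium out and use 1 M NaCl from lysis through nickel elution. Dialyze overnight against magnesium-free buffer with 800 mM NaCl. Bring in 150 mM KCl and 5 mM MgCl₂ only on the sizing column. Other truncations may behave differently, so check yours for monomers by light scattering and for leftover nucleotide by HPLC after denaturation.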